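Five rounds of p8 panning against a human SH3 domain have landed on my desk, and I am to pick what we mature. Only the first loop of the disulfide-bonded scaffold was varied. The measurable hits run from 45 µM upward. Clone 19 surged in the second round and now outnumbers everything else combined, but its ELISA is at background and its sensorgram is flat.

Standard triage keeps only assay positives, which discards binders weak enough to need avidity. Clone 19 could be one, and might mature furthest, so I'm advancing it with the 45 µM hit.

The precedent is thin, so I'll check whether that hit's peptide competes with it, then pan its single-residue NNK mutants, leaving cysteines intact. If recovery and preferences are no different without target, I'll drop it.

If it passes, I'll freeze loop one and randomize each other loop separately on p8. Monovalent p3 can wait until binding improves.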